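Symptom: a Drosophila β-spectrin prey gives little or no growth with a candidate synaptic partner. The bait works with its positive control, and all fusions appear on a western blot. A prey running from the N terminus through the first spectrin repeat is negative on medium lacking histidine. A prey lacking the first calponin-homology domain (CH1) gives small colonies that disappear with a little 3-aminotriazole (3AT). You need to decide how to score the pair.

Scoring this pair as a nonbinder could discard a real partner. The two preys are not independent tests, because both carry all of CH2, whose first helix can inhibit binding in mammalian β-spectrins. Cutting between domains leaves that helix in every time.

To fix this, align the fly protein with mouse βII-spectrin, where residue 169 is a start that keeps the helix and residue 185 is a start that omits it. Clone both fly equivalents with the same end, after the first repeat. The start inside CH2 is the change that matters most, and shortening the other end is no substitute.

Spot both on 0, 1, 2, 5 and 10 mM 3AT and on higher steps up to 200 mM. Much greater tolerance without the helix, at similar expression, points to inhibition. Check for stickiness using bait point mutants and a paralogue cut at the same position. The fly protein may behave differently from its mammalian relatives, so keep the intact CH2 prey in the comparison.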